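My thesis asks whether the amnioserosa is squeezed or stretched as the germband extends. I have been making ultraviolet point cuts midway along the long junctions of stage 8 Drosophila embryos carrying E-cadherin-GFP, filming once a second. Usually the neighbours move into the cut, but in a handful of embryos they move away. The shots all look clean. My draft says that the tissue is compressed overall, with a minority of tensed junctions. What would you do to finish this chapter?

Repeat the cuts with histone-RFP alongside your cadherin marker, aiming away from nuclei, before you claim a tensed minority. Nuclei in this tissue often reach past their own cell's apical outline and sit under junctions. A shot can look clean in GFP while hitting one, and such hits correlate with outward movement. For now, call your handful unexplained and possibly artefactual.

Use pilot cuts to see how far damage spreads, and take that as your clearance. Just before each shot, collect a stack from the junctions down through the nuclei, and pick a site clear of every nucleus, whichever cell owns it. Image the nuclei again afterwards and ask a colleague to score damage without knowing which way the tissue moved.

Neither the mechanism nor the exact frequency of this effect is known, so also cut over nuclei on purpose. Tabulate direction against hits and present the hits separately. Local tension belongs in the chapter only if outward movement survives when nuclei are spared.

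For quantification, apply particle image velocimetry to 3 µm projections taken one second before and five seconds after cutting. Begin with a 3 µm interrogation window and a 6 µm search window, and discard the shortest tenth of vectors. With the cut at c, a vector v at p points inward if cos θ = v·(c−p)/(|v||c−p|) exceeds zero. Give speeds and the inward fraction for each embryo. Over the same interval, verify that uncut tissue stays nearly still and that a tissue known to be tensed recoils outward.

Finally, support the compression claim by comparing straight, curved and tricellular junctions and looking for bulges in live cross sections. Even a well-placed cut can start microtubule disassembly within seconds, so neighbours may be pushing into whole cells that have lost their support. Acknowledge that displacement at five seconds leaves leakage and wound contraction open as explanations.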